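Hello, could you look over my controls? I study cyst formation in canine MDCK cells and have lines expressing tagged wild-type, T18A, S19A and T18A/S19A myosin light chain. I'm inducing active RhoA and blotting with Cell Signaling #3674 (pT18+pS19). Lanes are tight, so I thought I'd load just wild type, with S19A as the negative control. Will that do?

Make T18A/S19A your negative control. On blots, #3674 also recognizes S19A phosphorylated at T18 alone, so anticipate signal from wild type and S19A, and none from T18A or the double mutant.

Run all four once on a Phos-tag gel, which separates forms by phosphate number, and check that the S19A signal matches singly phosphorylated, identically tagged wild type. Apparent di-phospho specificity in parental lysates or stained cysts won't settle this, since each mutant and assay needs its own test. The evidence comes from pig endothelium, so your band's strength is uncertain.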